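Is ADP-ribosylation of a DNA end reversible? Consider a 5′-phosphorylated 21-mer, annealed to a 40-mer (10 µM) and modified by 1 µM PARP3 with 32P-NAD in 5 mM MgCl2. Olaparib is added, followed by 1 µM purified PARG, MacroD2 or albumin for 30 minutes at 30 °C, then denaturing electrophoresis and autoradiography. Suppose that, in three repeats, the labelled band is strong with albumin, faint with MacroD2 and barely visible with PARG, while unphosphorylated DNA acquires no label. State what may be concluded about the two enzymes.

Both enzymes can reverse the modification in vitro, and PARG removes it more completely than MacroD2 under these conditions.

The radioactive phosphate of NAD travels with ADP-ribose, so the band reports ADP-ribose attached to the oligonucleotide. The lack of label on unphosphorylated DNA points to the 5′ phosphate as the acceptor. Olaparib suppresses further labelling, and the strong albumin band shows that the adduct survives the second incubation and the electrophoresis. Its reproducible loss therefore depends on the added hydrolase.

Could a contaminating nuclease erase the band instead? Magnesium is present, so one could work, but it would have to consume most of a 10 µM substrate in 30 minutes. A contaminant at 0.1% of the added protein would need roughly ten thousand cleavages per molecule, and both purified preparations would have to carry such activity. Cutting the DNA would also tend to move the label into a ladder of shorter fragments, whereas what is described is a fading band. PARG and MacroD2 both hydrolyse bonds to ADP-ribose and are supplied at one molecule per ten DNA molecules, so direct removal needs ten turnovers at most. That is much the more likely explanation.

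The ranking applies to one enzyme concentration and one time point, so it does not give a ratio of catalytic rates. ADP-ribosylation of this DNA end is reversible, almost completely by PARG and substantially by MacroD2.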